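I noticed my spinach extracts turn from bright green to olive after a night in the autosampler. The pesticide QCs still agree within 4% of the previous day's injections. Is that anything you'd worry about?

No, I'd carry on. That colour change is almost certainly chlorophyll losing its magnesium and becoming pheophytin, which is olive brown. It happens readily in spinach extracts, especially if they contain a little formic or acetic acid, and a night in the autosampler is plenty of time. Agreement within 4% is ordinary injection variability, so there is no reason to re-extract or repeat the batch.

If your QCs are spiked spinach extracts that sat in the same tray, you already have direct evidence that those pesticides survive the wait. If they are solvent standards or were freshly prepared, they mainly show that the instrument is steady. In that case, reinject one of yesterday's spiked extracts against a fresh matrix-matched standard when convenient. Look at the raw areas as well as the ratios, because a labelled internal standard degrades along with its analyte and can hide a loss.

For routine runs, keep the tray cool and dark if you can, and replace pierced caps on any vials you want to keep, since acetonitrile evaporates through the septum. I wouldn't add more graphitised carbon just to remove the colour, as it can cost you recovery of planar pesticides such as thiabendazole and carbendazim. A line in the method saying that extracts turn olive overnight, with your QC comparison beside it, will save the next analyst from discarding good vials.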